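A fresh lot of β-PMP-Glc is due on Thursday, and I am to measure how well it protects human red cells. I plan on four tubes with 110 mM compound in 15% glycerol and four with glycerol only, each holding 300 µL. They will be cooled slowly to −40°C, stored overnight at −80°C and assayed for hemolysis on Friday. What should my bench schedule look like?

The part to pin down is the gap between mixing and cooling. If I rush the tubes into the bath, or hold them on ice for a few minutes, even a good lot will leave only about a fifth of the cells unlysed. Given 5–10 minutes at room temperature, it should save around half, compared with a third or so for the controls. I also cannot wander off, because a 30-minute delay costs survival.

I will ready the bath first, then mix a tube every 20 seconds, alternating additive and control. Each goes into the bath nine minutes after its own mixing time. Then I will nucleate at −5°C, wait five minutes, ramp at 1°C/min to −40°C and transfer to storage.

On Friday I will thaw at 37°C and measure hemolysis against fully lysed cells. Methemoglobin goes on the worksheet too, since free para-methoxyphenol could oxidize the hemoglobin without breaking the cells.

All eight tubes get nine timed minutes on the bench, and the ice bucket stays on the shelf.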